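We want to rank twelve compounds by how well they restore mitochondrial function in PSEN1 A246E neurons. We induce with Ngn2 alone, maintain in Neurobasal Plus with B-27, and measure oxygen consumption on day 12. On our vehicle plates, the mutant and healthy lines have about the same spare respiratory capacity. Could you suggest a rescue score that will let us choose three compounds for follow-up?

Move all lines into B-27 minus antioxidants from day 5, and establish a deficit there before scoring rescue. Complete B-27 can conceal the mutant's loss of spare capacity (maximal divided by basal respiration), leaving nothing to restore. Allow until day 20 with Ngn2 alone; co-inducing miR-9/9* and miR-124 can bring the deficit forward to day 12. Results vary between labs, so pilot both supplements on both days. If a reproducible gap opens, score each compound as its gain over mutant vehicle, divided by the gap between healthy and mutant vehicle.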